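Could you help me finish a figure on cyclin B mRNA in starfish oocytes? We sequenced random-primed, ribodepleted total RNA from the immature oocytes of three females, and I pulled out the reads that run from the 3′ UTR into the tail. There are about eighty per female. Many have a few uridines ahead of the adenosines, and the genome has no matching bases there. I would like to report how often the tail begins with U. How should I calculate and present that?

A straightforward tally by position will do. Abundant uridine at the start of a tail is suspect when it comes from amplicons made by 3′ adapter ligation and gene-specific PCR, which can greatly overstate it. Your reads come from random-primed, ribodepleted RNA and never passed through that procedure, so you can go ahead with the libraries you have.

1. Take the first base after the genome-matching UTR as position one, and apply your usual quality filters and adapter trimming.
2. At each position, divide the number of reads with U by the number whose tail sequence extends that far.
3. Plot each female separately, and give the counts and a binomial confidence interval. Eighty reads will place a fraction near one half within roughly ten percentage points.
4. Show some aligned reads, and count those in which U is followed by A, so that readers can see both on the same molecule.

Limit the figure to the early positions that are well covered, since these fragments need not reach the end of the tail. Report the first-position fraction as your estimate of how often the tail begins with uridine.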